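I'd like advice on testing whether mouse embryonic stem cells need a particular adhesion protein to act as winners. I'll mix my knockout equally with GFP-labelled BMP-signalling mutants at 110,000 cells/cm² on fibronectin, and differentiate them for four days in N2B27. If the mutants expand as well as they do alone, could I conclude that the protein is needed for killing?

You'd be crediting a deliberate change while also placing heavy demand on the food supply. Unnoticed shortages readily pass for treatment effects. Early-weaned mouse pups fed only recovery gel are small and have raised stress hormone, which looks like an effect of maternal separation but is possibly malnutrition, since pups on moistened chow stay near normal.

Your knockout could get similar undeserved credit, although here hunger would improve survival. Elimination needs extracellular proline, which represses the protective stress response in losers. Crowded cultures probably use it up, so even normal winners might fail to kill.

Low density tends to give the strongest elimination, but findings differ between labs, so check with your lines. Run knockout and parental winners side by side at 10,000, 20,000 and 40,000 total cells/cm² and at your planned density, with matched monocultures. Replace a fixed volume of medium containing 0.2 mM proline daily, and count on days three and four. Implicate the protein only if the knockout fails at a density where its parent succeeds.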